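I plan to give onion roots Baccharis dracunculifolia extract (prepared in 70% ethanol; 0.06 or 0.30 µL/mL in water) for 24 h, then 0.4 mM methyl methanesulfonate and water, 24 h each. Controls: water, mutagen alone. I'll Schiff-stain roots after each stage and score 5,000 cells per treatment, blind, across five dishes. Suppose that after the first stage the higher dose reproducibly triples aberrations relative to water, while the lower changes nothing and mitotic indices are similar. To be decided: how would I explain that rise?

Let's put the amounts on the board. At the first sampling, the roots have not met methyl methanesulfonate, so the only differences from the water control are the extract's constituents and its ethanol.

With no solvent control, we should size up the ethanol. The higher dose is 0.30 µL/mL, or 0.03% extract by volume, giving 0.021% ethanol, roughly 3.6 mM. The lower dose gives about 0.7 mM. To explain the result, ethanol would have to triple aberrations at a level far below the tenths of a percent to one percent commonly tolerated as a vehicle. That is unlikely. By comparison, if the extract contains roughly 10 to 100 mg/mL of solids, the roots receive 3 to 30 µg/mL, a plausible range for active phenolics and terpenoids.

We might also ask whether the rise just reflects more dividing cells in which to see abnormalities. That would require a roughly threefold change in the number of divisions, which the similar mitotic indices exclude. The 24 hours of exposure spans roughly one onion root cell cycle, enough for damage to become visible.

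We would therefore explain the rise as a genotoxic effect of the extract's constituents at the higher dose, without evident mitotic suppression and with no detectable effect at the lower dose. Fragments and bridges would point towards chromosome breakage, whereas c-metaphases and lagging whole chromosomes would suggest spindle disturbance. A 0.021% ethanol control would be a tidy addition, but we would expect it to look like water.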